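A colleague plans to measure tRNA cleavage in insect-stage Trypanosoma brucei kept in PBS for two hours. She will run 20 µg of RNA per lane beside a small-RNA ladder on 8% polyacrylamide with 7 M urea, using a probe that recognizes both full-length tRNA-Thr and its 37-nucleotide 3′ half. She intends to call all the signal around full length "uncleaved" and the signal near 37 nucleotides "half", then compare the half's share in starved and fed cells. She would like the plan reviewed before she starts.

Most people would first identify the two species by their positions against the ladder, and here that is the right approach.

Position becomes misleading when the task is to separate intact tRNA-Thr from the form lacking its 3′ CCA tail. In starved cells of this kind, and on this gel, the tailless form runs above the intact one despite being three nucleotides shorter. Naming those neighbours calls for attention to their ends.

Her comparison is between a whole tRNA and a piece about half its length. The 37-nucleotide fragment runs well below both full-length forms. She is also pooling everything around full length as uncleaved, so the order of bands within that region cannot alter her answer. She has no need for an end-specific ligation.

The work can proceed as follows.

1. She should load equal amounts of fed and starved RNA on the same gel, and stop the run while the small fragments are still well within it.
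2. She should transfer and probe all lanes together, so that differences in handling do not pass for differences in cleavage.
3. She should locate the full-length region and the 37-nucleotide region from the ladder. The upper measuring box should be tall enough to include both members of any close doublet.
4. She should measure each region on an unsaturated exposure and subtract nearby background.
5. She should calculate half/(half + uncleaved) for each lane and repeat the comparison with independent cultures.

Short and long RNAs can differ in how well they stay on the membrane and hybridize, so the ratio is best used to compare samples treated alike. That is exactly what she proposes.

The plan is approved as written, with the slow signal read as uncleaved tRNA-Thr and the much faster band as its 3′ half.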